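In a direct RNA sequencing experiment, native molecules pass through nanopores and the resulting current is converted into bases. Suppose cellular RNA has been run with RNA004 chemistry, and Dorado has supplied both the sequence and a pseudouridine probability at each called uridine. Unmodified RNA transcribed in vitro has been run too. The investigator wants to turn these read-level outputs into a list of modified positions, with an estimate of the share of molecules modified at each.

Each read yields two outputs, a base identity and a modification classification. Under RNA002, pseudouridine often made the base identity wrong, turning U into C. RNA004 basecalling mostly gets it right, so mismatch can stay near zero even when every molecule is modified. It follows that mismatch cannot be required as confirmation. Nor can C reads be counted as modified, since variants and mismapping also generate them.

We therefore exclude genomic variants and use the classification. Let n be the reference-matching reads classified as modified or canonical, and let m be the modified ones. Require n ≥ 20.

If a fraction θ of these molecules is modified, Dorado detects them with sensitivity s, and it wrongly flags unmodified ones at rate f, then:

Expected m/n = θs + (1 − θ)f = f + θ(s − f).

Subtracting f leaves θ(s − f), which is zero at an unmodified site and approaches θ when sensitivity is high and background is low. The score is thus:

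A = m/n − f.

Because the pore model spans nine bases, f must come from the same centred reference 9-mer in unmodified RNA, processed with the same model and thresholds. Without that control, calls are provisional, and a new model requires a new f. Keep sites with A ≥ 0.20 and rank by A.

Passing takes at least k modified reads, where k is n(0.20 + f) rounded up. For X distributed as Binomial(n, f), multiply P(X ≥ k) by the number of positions screened to estimate chance passes.

That calculation omits systematic errors, which replicates share. Mark sites as uncertain for low coverage, low complexity or another putative modification within five bases, and separately test those with high mismatch but little Dorado signal. Grant high confidence only with independent support, such as chemical mapping in the same cell type.

Findings across labs are mixed, and performance at partial occupancy is unproven. Check s and f at important sites using matched modified and unmodified oligonucleotides.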